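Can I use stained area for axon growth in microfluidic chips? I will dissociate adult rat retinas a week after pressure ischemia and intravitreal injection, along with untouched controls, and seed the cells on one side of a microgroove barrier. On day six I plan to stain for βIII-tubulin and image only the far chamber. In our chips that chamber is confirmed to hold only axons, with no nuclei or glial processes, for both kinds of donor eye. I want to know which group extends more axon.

Yes, area is suitable here.

The time to worry is when glia share the measured field with axons. Adult rat retinal explants taken a week after ischemia and injection send out extra glia, some of which express βIII-tubulin. Total area around those explants includes the glia, which is why people add GFAP and count only GFAP-negative fibers.

Your donor eyes get the same treatment, but you are imaging a chamber confirmed to contain only axons in both groups. Any glia on the seeding side lie outside the measurement, whatever marker they express. You can use the ordinary procedure.

1. Seed the same number of viable cells in each chip, and keep the coating, medium and culture time identical. Record ganglion cell numbers on the seeding side, because ischemia kills some of these neurons and fewer neurons can mean less axon.

2. Fix on day six and stain both groups for βIII-tubulin in the same batch. Include a chip without primary antibody to establish background.

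3. Define a region of fixed size in the far chamber, starting at the groove exits. Use the same region in every chip.

4. Acquire the images with identical exposure settings, avoiding saturation, and code the filenames.

5. Subtract background and apply one threshold rule throughout. Look over a few overlays to see that thin axons are captured and debris is left out.

6. Multiply the number of positive pixels by the area of one pixel. Report this area per chip, and also relative to the number of ganglion cells seeded.

7. Average the chips from each animal, and use animals as the replicates in your comparison.

You have no need for a GFAP mask or fiber-by-fiber tracing in that chamber. Its tubulin signal is axonal, so go ahead and compare the groups by area.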